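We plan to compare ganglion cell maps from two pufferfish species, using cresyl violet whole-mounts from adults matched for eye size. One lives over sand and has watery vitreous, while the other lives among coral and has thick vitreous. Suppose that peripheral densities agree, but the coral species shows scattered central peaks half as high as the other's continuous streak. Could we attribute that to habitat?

Eye size is the first objection most reviewers would raise, and your matching answers it.

However, your groups also differ in what a reagent must pass through. Whenever access differs, the less accessible group tends to read low, even if the targets are identical. An antibiotic can look inactive against bacteria in intact implanted tubing yet work on split tubing, probably because tissue plugs the intact tubes.

Your coral fish could be the intact tube, with residual gel keeping dye from its neurons. You might then give an ecological explanation for a difference in dissection. Matching peripheries wouldn't protect you, because they show nothing about access at the centre.

In triggerfish, thick vitreous can remain preferentially along the central meridian, where it weakens staining of the densest cells. It probably makes an unbroken streak appear scattered and its peak two to three times too low. I can only suspect the same in puffers, but your supposed pattern fits.

Check whether cells between the peaks are as dark as peripheral ones. Prepare spare retinas, removing the vitreous thoroughly without scraping and recording any remnants. An artefact should fill in as staining improves. Discuss habitat only if the separate peaks recur in clean, evenly stained retinas.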